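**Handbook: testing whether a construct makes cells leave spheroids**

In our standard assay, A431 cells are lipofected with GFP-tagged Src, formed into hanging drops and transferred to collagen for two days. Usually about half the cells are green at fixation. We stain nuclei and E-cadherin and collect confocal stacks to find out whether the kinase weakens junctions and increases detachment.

Most people first compare green cells with the non-green cells beside them. That can give the wrong sign: if expressing cells dislodge their neighbors, the construct seems to hold cells in place.

1. Prepare GFP-only spheroids in other wells, matching diameter and transfection rate. This step matters most, because it supplies cells never exposed to the construct.
2. Record every cell's color and location (core, rim or detached), since counting only escapees leaves you without denominators.
3. Subtract the control's overall detached fraction from the Src value. Report this first, because it shows what transfection did.
4. Repeat for non-green versus non-green and green versus green to identify the responders. Use subtraction because control detachment may be zero.
5. Compare E-cadherin across cultures in the same way, holding location and exposure constant. Never normalize to adjacent cells, whose staining may have fallen.
6. Replicate with fresh transfections, since cells within one are not independent.
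7. Before asserting a neighbor effect, score labeled, never-transfected cells added to both cultures. Evidence for such effects is thin, and plasmid loss can mimic them.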